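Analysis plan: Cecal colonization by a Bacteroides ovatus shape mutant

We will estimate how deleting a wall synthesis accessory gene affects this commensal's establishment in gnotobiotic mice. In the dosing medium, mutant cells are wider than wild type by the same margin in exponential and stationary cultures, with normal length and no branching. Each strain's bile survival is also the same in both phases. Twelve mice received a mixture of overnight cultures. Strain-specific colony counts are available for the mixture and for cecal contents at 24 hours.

Overnight inocula can understate a colonization defect when a mutant's abnormal shape or fragility fades as growth stops. This mutant's shape and bile tolerance are unchanged between phases, so the dose carried the same measured phenotype as growing cells. We will analyze the existing competition in the standard way, without adding animals.

The outcome for each mouse will be its competitive index, defined as the cecal mutant-to-wild-type ratio divided by the plated ratio in the mixture. We will test the log10 indices against zero with a two-sided, one-sample t test and present the geometric mean, its 95% confidence interval, and all individual values. If either strain is undetected in a sample, we will substitute the detection limit and flag that index as a bound.

An interval wholly below one will indicate a competitive defect. A narrow interval around one will indicate that the gene contributes little in this model at 24 hours. The report will identify the inoculum as stationary phase and include the shape and bile measurements.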